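Dear student,

Small RNA sequencing is supposed to tell a field botanist which viruses are present. It can nevertheless miss a pool of mostly infected plants, possibly because their defences chop up little viral RNA. Whenever detection needs an additional process, real cases can slip past. Keep that in mind as we turn to your plate.

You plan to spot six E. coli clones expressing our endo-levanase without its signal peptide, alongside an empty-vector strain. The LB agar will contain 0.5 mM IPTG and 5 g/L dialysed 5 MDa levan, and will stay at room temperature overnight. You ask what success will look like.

If you wait for clear halos, you too will depend on an additional process and risk overlooking positives. Cleavage is your infection, and digestion to transparency is your plant defence. You might rebuild six perfectly good clones.

The botany cannot tell you what will appear, but experience with this enzyme can. Expect wide halos that are cloudier than the surrounding agar. About 20 µg of purified enzyme gives a clear centre, and even that has a turbid edge. Take either change as provisional success. Then melt plugs at 100°C and separate 0.5 µL by thin-layer chromatography. Intact levan stays at the origin, so look for a ladder of oligosaccharides in the halos that is missing from distant and control agar.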